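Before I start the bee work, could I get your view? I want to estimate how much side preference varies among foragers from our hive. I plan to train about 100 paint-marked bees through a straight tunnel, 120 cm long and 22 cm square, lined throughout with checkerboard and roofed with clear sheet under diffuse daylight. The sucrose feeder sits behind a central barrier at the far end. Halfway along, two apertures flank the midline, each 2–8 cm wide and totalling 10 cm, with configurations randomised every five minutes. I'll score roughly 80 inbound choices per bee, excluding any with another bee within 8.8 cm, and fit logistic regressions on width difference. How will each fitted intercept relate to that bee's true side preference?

The first thing I notice is that each intercept rests on about 80 binary choices, so how much of it will be sampling noise? For a bee choosing near 50:50, the standard error is roughly 2 divided by the square root of 80, or 0.22 log-odds. Trials with very unequal apertures carry less information about side, so call it roughly 0.3. That is about seven percentage points near an even split. A bee that takes one side 75% of the time has an intercept of about 1.1, which would stand well clear of that noise.

The intercept also measures the right thing. Zero width difference means two 5 cm apertures, in the middle of your tested range, and randomisation separates width from side. The symmetrical tunnel, central feeder, diffuse light and exclusion of nearby bees leave little else to steer her.

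So each intercept should be an approximately unbiased estimate of that bee's true side preference, expressed as log-odds at equal widths. If you code right as one, positive values mean a right preference and negative values a left preference. Estimates should scatter around the true values by roughly 0.3, with more uncertainty for bees that almost always choose one side.

For the hive-wide figure, take the between-bee variance from a mixed logistic model with bee-specific intercepts and slopes, since the raw variance of separate intercepts includes roughly 0.1 of sampling variance. Your design supports that estimate well.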